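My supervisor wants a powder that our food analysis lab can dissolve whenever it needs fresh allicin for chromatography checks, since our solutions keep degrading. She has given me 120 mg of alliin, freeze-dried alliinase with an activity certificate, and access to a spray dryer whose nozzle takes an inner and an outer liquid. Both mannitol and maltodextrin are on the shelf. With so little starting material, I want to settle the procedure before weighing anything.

Where could my alliin go to waste? Any that meets working enzyme in the dryer becomes allicin too early. So the key decision is to put alliin in the inner liquid and alliinase in the outer one.

Burying the enzyme would have felt safer, yet I should expect that to cut yield by something over 20%. A droplet solidifies from the surface, where large proteins accumulate, while its middle stays liquid. Alliin is small enough to travel there and would probably find buried enzyme still active. This is a likely explanation with narrow support, so I will compare both arrangements when more alliin arrives.

The carrier can look after the enzyme. I choose maltodextrin, which preserves nearly all the activity under gentle drying, whereas mannitol could cost about half.

First, I will prepare two 50 mL feeds, each containing 1.5 g of maltodextrin. The inner gets 60 mg of alliin, or 2% of the total carrier. The outer gets about 6 mg of enzyme, depending on its certified activity. Both will run at 2.5 mL/min into 120 °C inlet air, with the outlet capped at 50 °C.

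Next, I will dry the remaining alliin and a matching enzyme portion in separate runs, then mix them at the same loadings. That gives me a benchmark whose reactants never shared a droplet.

Then I will dissolve both powders and measure allicin after an hour. It takes two alliin molecules to make one allicin, so 60 mg can supply at most about 28 mg, before collection losses. I want equal yields per gram from the two powders.

Should mine lag, I will spike its solution with fresh alliinase. Recovery would indicate too little active enzyme. Without recovery, the substrate is gone, and I must look for crossed tubing or dampness.

Finally, I will pack dry, sealed, single-use vials so that repeated opening cannot let humidity start the reaction.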